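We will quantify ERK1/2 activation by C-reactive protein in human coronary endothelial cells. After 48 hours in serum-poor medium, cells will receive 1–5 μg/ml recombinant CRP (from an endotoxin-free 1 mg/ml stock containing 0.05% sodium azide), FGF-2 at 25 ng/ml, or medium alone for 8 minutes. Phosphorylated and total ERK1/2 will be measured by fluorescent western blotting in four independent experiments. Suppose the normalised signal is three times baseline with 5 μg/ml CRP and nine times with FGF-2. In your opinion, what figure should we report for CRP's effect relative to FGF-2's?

I want to check the azide first, because it accompanies CRP and is absent from the medium control. Reaching 5 µg/ml from 1 mg/ml is a 200-fold dilution, which leaves 0.00025% azide, or about 38 µM. Azide is normally used at millimolar concentrations to impose acute metabolic stress on intact cells. Tens of micromolar might inhibit cytochrome oxidase slightly, but endothelial cells make most of their ATP by glycolysis, and the exposure lasts only eight minutes. I find it unlikely that this would triple ERK phosphorylation. An azide-matched well would be a cheap confirmation, but I would not discount the result for it, and the endotoxin-free stock removes the other obvious contaminant.

Next I consider what is being compared. Both signals include the baseline, so dividing three by nine would credit each treatment with phosphorylation that was already present. The increase is two baseline units for CRP and eight for FGF-2. Fluorescent detection normalised to total ERK suits that comparison within its linear range. The two agonists could peak at different times, but that only means the figure should be tied to these doses and this time point.

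I would report that 5 µg/ml CRP produced about 25% of the increase in ERK1/2 phosphorylation produced by 25 ng/ml FGF-2 at eight minutes, calculated as (3 − 1)/(9 − 1). I would give the threefold and ninefold values alongside it, with uncertainty from the ratios in the four experiments.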